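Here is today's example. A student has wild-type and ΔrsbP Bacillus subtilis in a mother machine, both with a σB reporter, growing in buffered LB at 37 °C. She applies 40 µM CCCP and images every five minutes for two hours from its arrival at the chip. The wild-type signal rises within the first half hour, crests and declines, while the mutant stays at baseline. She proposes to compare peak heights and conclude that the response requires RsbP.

Is two hours long enough? You should ask that whenever someone says "energy stress", because the answer depends on the agent. Had she used 60 µg/ml mycophenolic acid, which acts indirectly by draining guanine nucleotides, she would expect to wait about 190 minutes just for half the signal. A two-hour movie would end on the rise, and she would need several more hours to score the plateau.

But look at what is in her syringe. CCCP stops ATP production directly. At her dose, we expect a half-maximal signal in about 20 minutes and a response that passes, and she has recorded both the rise and the fall. Her window fits, and waiting seven hours would only take her further from the peak.

So she goes ahead as proposed. She locates the peak in the wild-type mean trace, takes each lineage's fluorescence at that time, and subtracts its pre-treatment baseline. She scores the mutant at the same time and compares the strains. Her reading is sound: under these conditions, this response requires RsbP.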